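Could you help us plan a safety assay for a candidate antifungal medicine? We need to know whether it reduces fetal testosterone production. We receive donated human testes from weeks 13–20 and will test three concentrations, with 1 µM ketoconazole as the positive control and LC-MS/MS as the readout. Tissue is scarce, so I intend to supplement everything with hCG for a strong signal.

Put the hCG in an arm of its own. Stimulation can hide suppression by ketoconazole, probably by compensating for a partly inhibited pathway, and it might do the same for your candidate. You could lose your positive control and make an active drug look harmless. Tissue of this age releases enough testosterone without hCG when you pool two weeks of medium.

1. Supplement MEMα with 10% fetal bovine serum, 2 mM each of glutamine and pyruvate, and 1× each of non-essential amino acids, insulin-transferrin-selenium and penicillin/streptomycin. Leave out both hCG and LH.
2. Allocate fragments from every donor to vehicle, the candidate concentrations, 1 µM ketoconazole, and 1 IU/mL hCG alone. Hold DMSO at 0.1% throughout.
3. Grow each 1 mm³ piece in a 40 µL hanging drop for 14 days. Exchange the whole drop every 48 hours and combine that piece's collections, accepting that brief effects will be missed.
4. Quantify testosterone and androstenedione. Report percentage inhibition as 100 × (1 − treated/that donor's vehicle mean), with paired tests within age bands.
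5. Examine ketoconazole first, expecting testosterone to drop by around a third or a little more. If it barely moves, try a dose series with cord histology, cleaved PARP and BrdU. Do not simply jump to 10 µM, which can damage cords. Apply the same health checks to your candidate.
6. Assay INSL3, AMH and inhibin B in the medium, as staining can miss functional changes. A 1 µM flutamide arm helps identify effects of lost androgen signalling. Unchanged levels at these ages cannot establish safety earlier in pregnancy.

The masking effect is poorly documented, and findings are mixed across laboratories. Test it in your first donors by running vehicle and ketoconazole with and without hCG. Use stimulated conditions only if inhibition survives, and do not assume that a low hCG dose avoids the problem.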